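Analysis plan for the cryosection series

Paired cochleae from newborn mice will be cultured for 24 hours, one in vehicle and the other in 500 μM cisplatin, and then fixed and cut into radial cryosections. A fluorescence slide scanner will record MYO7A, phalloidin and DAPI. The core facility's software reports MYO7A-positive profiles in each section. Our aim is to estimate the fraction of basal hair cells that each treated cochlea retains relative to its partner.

A profile registers only if it contains enough MYO7A, and this exposure can deplete that signal in intact cells, probably by suppressing translation. The software would report those cells as lost.

We will therefore identify hair cells by an actin-rich bundle or cuticular plate over an unfragmented nucleus in the hair cell layer, without requiring MYO7A. Retention will be treated cells per section divided by the partner's value. Additional pairs will be sectioned after a day in drug-free medium, where restored staining with unchanged structural counts will confirm temporary marker loss.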